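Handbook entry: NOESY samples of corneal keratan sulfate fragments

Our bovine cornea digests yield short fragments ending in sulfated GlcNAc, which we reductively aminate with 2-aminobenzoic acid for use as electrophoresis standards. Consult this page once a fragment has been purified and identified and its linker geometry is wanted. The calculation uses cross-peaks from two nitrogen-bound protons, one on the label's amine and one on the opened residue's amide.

1. Collect 1D spectra at the NOESY temperature across pH 6 to 10, concentrating above 8.5. Stopping near 8, as generic rates advise, may miss the region where the amine sharpens and the amide persists.
2. Include pH 9.4 as the likeliest choice, but verify it, since its only basis is one labeled hyaluronan fragment.
3. Select the pH that most favors the weaker linker NH, because both must supply restraints.
4. Check proton and carbon shifts against pH 6, because substantial changes mean the geometry may hold only in base.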